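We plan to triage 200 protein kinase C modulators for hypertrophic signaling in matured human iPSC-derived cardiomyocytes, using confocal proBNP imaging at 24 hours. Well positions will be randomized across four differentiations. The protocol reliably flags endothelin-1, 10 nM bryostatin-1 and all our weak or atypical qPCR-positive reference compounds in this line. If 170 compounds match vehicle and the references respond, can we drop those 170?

Best answer: Plate-edge effects would be most people's first thought, but randomizing positions deals with those. The more interesting issue is that you're excluding candidates on a signal several steps removed from the activity. That goes wrong when real but modest responses fail to complete those steps. With ordinary 10x imaging of these cells, proBNP and morphology can miss two- to fivefold rises in NPPA or NPPB mRNA, even as endothelin-1 stains convincingly.

For your screen to share that weakness, moderate transcript responses would have to be invisible to it. Yet bryostatin-1 and your weak and atypical references are just such responses, and they reliably register in the same line with the same protocol. That is the condition under which imaging can exclude compounds. Drop the 170 as negative at the tested doses, and take the other thirty forward.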